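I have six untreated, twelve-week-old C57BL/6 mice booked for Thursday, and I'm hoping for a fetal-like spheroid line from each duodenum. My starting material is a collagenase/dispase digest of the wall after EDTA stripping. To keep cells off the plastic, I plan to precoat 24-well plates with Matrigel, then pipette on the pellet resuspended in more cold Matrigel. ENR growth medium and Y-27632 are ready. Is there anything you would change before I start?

Keep the coating, but resuspend your pellet in liquid ENR. Cells already suspended in Matrigel cannot settle and spread on the layer beneath, so your plan amounts to direct embedding and could leave you with only about two lines.

Spread 250 µL of washed suspension over each set coating and incubate for an hour at 37°C. Draw off the medium and anything unattached. Only then add 100–150 µL Matrigel. Once it firms, feed with 500 µL ENR plus 10 µM Y-27632.

Expect most mice to yield, though this rests on limited evidence. Keep one conventional dome per mouse as a check.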